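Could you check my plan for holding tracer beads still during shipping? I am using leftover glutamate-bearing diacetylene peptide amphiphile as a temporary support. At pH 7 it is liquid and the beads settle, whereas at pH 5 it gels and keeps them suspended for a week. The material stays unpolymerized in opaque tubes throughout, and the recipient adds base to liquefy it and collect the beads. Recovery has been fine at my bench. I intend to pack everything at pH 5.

Your choice of pH 5 is sound. I would question it if you were curing the fibers with light, because neutralizing their charge can favor gelation yet reduce diacetylene polymerization, probably by altering how the monomers line up. But your support is never polymerized, so its reactivity has no bearing on the job. Gel strength is the right guide here.

Disperse the beads in the neutral liquid, acidify evenly to pH 5, and let it set. Check one tube for settling and release with base, then ship the rest.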